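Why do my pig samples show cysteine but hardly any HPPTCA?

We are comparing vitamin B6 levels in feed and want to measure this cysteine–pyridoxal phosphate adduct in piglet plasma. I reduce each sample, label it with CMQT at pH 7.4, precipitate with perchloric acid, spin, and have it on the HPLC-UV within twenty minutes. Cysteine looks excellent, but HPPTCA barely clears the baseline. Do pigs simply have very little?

The twenty minutes between acid and injection is what stands out. Cysteine labels within minutes, but HPPTCA's sulfur sits in a ring, which probably opens in acid. Only after acidification does leftover CMQT slowly label it, so your good cysteine peak cannot show that HPPTCA has finished reacting.

Leave acidified samples and calibrators at room temperature for five hours, without neutralizing them or removing CMQT, then spin and inject. The peak should grow and then stay steady. Confirm that timing for pig plasma by injecting one preparation hourly and again the following day.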